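A plant virologist would naturally assume that millions of sequencing reads couldn't miss a common infection. But small RNA sequencing relies on the plant chopping up the virus's RNA. Heavily infected pools can come back negative, possibly because that defence is subdued.

An enzymologist may place similar trust in isotope exchange, which detects amino acid activation through the reverse reaction. Some functional enzymes give nothing, probably because they run almost entirely forwards. In both fields, detection depends on a second condition.

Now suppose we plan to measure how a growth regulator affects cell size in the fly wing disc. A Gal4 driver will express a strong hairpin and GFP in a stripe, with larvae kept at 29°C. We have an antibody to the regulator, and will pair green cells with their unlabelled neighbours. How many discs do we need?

Before calculating, notice that our controls are defined by a missing signal. Where a signal has a second condition, the negatives can include real positives. Here that condition is bright enough fluorescence, and neighbours might make enough hairpin without meeting it. Their depletion would shrink the paired difference, and we could dismiss a real effect however many discs we mounted.

For this driver, that's only a suspicion. It comes from the ovary, where c587-Gal4 depletes GFP-negative cap cells even after rearing at 18°C and an adult shift, probably through weak Gal4 activity. So first stain discs at our working temperature, locating regions by independent landmarks. Compare each region with the same region in discs lacking the hairpin. Choose control cells that retain normal protein, and calculate the sample size from pilot differences against those.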